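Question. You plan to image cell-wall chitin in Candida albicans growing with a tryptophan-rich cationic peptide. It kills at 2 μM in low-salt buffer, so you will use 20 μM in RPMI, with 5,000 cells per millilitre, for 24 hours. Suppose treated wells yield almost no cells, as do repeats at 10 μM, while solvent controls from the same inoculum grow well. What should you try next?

Model answer. A dead inoculum is excluded by the healthy controls. The weak point is an allowance inherited from other compounds. Such allowances predict the losses those compounds suffer, even for one that suffers far less. Thus warnings that copper powder degrades pesticides overstate the damage from coarse granules, probably because granules have less surface.

The tenfold increase assumes a salt-sensitive peptide. This one probably tolerates salt, so both doses overshoot, and abandoning it as too lethal for imaging would be premature.

Related peptides need not share a buffer-to-medium correction. On limited evidence, a less hydrophobic analogue can require thirty times its buffer killing concentration, while a tryptophan-rich one inhibits dilute cultures with no increase. Therefore go below 2 μM. Run twofold dilutions down to about 0.4 μM in the imaging conditions, locate 90% metabolic inhibition with the dye XTT, and try a quarter to a half of that concentration, perhaps 0.5 to 1 μM. Confirm substantial but reduced growth and mostly intact membranes before imaging.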